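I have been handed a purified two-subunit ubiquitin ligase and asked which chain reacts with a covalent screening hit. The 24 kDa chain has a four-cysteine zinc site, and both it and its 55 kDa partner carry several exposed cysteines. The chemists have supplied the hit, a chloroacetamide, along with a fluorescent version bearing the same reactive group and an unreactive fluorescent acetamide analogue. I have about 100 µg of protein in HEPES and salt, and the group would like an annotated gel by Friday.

The usual approach is to label, stop the reaction and run a gel. Its flaw is that the gel shows where the label ended up, which need not be where it first attached. That matters with rabeprazole-type probes at zinc sites, because they form disulfides that free thiols can break or transfer to a neighbouring chain. With one of those, I would add N-ethylmaleimide from the start and label for just minutes.

My compound is a chloroacetamide, though. It leaves a stable thioether on cysteine, and other thiols cannot exchange with that bond. Capping beforehand could also block the very cysteine I am looking for. I will label in the ordinary way.

1. I will dilute the ligase to 0.2 mg/mL in its buffer at pH 7.5, leaving out thiol reagents that could consume the probe.
2. I will try 1, 5 and 20 µM fluorescent probe at room temperature, sampling at 15 and 60 minutes. The range matters because too much electrophile can label cysteines indiscriminately.
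3. Alongside these, I will set up a solvent control, the unreactive analogue, and a sample given a tenfold excess of the original hit for 30 minutes before the probe. Every tube will contain the same amount of DMSO.
4. I will stop each reaction with ordinary reducing SDS sample buffer. The DTT will consume leftover probe and leave the adduct intact.
5. I will run the gel, scan its fluorescence, and then stain with Coomassie to identify the chains and check loading.
6. I will repeat the clearest condition with a fresh aliquot.

I will assign the target as the chain that labels at low probe concentration, loses signal when the original hit competes, and stays dark with the unreactive analogue. Identifying the particular cysteine would take peptide mapping or mutants, but this gel should answer Friday's question.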